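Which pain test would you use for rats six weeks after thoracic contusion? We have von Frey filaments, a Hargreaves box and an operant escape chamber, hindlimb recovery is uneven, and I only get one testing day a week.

I'd use the operant escape chamber as the main test. After thoracic contusion, hindpaw withdrawal can reflect spasticity rather than pain, and uneven weight bearing distorts both von Frey and Hargreaves readings. Escape requires the rat to perceive the stimulus and act on it.

The catch is training, which is slow at one session a week. If the rats aren't already trained, allow three or four sessions and ask whether someone can habituate them on other days. Assuming yours is a thermal chamber, run about ten minutes at a neutral 30 to 32 °C, then ten at either 10 °C or 44 to 45 °C. Compare time spent in the escape area against each rat's neutral trial, since latency mostly reflects mobility. Include shams, check that the weakest rats can reach the escape area, and inspect the paws afterwards, because numb skin can burn.

If training isn't feasible or several rats can't cross, these are the alternatives:

- Von Frey on the trunk is the best fallback because it doesn't need hindlimb support. Clip the fur at least a day ahead, apply a filament that shams mostly ignore (try 2 to 4 g) ten times per side just rostral to the injured dermatomes, and count turning, biting, vocalising and avoidance. This measures at-level sensitivity.
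- Hindpaw von Frey suits below-level mechanical sensitivity in rats with plantar weight support, roughly BBB 9 or better. Use the up-down method and record licking or orienting separately from withdrawal.
- Hargreaves is worthwhile if heat is your particular question and the paws lie flat. Aim for sham latencies of about 10 seconds, with a 20 to 25 second cutoff, and average three trials per paw, five minutes apart.

On testing day, express bladders first, allow 20 to 30 minutes to settle, and keep the order fixed and yourself blinded. Take a BBB score too, so you can check whether apparent pain simply tracks motor recovery.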